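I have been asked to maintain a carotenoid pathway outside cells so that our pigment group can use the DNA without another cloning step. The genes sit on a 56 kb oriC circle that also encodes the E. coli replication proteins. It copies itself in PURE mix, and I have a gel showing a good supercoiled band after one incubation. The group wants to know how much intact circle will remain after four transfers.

One good gel won't predict the fourth. Breakage and religation probably create shortened circles, which borrow proteins and replicate faster. Limiting their formation may spare me from using droplets. I'll include 8% (w/v) dextran 200,000 in the reaction and its outer dialysis buffer throughout, diluting at each transfer by the ratio of full-length supercoiled output to input. A dextran-free series will run alongside for all four transfers. Evidence for this protection is narrow and my cargo is untested, so I'll watch for lower bands and sequence the DNA before handing it over.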